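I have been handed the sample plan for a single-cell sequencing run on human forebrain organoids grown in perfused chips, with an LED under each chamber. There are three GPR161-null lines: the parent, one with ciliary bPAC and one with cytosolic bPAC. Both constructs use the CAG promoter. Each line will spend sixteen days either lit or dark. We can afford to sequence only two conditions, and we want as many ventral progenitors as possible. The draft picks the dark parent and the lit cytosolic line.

The second pick needs changing. It assumes that only ciliary cAMP inhibits Hedgehog signalling, but prolonged cAMP elevation suppresses ventralisation in this mutant whether it comes from the cilium, the cytosol or forskolin. Growing the tissue on a chip gives me no reason to expect otherwise. A strongly expressed cyclase lit for sixteen days is a dorsalising treatment until shown not to be.

First, I will rank the conditions by cyclase activity. The parent, lit or dark, should have the most ventral cells, dark bPAC lines similar or somewhat fewer, and both lit bPAC lines the fewest. I will sequence the two parental conditions.

Second, I will pilot continuous 500 nM forskolin. If it restores dorsal identity, I will expect cytosolic bPAC to do the same.

Third, I will confirm that both constructs are F198Y, because wild-type bPAC partly dorsalises without light. We will service the chips under 660 nm light and compare each dark line with the parent.

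Fourth, I will start the LEDs at 470 nm, 100 ms every two minutes, since 500 ms pulses can harm viability. The lit parent controls for illumination.

Fifth, I will test location by staining. For each construct, I will calculate the dark ventral fraction minus the lit fraction, then estimate the construct-by-light interaction with a confidence interval. Ciliary rescue alone shows only sufficiency. To seek specificity, we would lower light or expression and measure cAMP in both compartments.

Sixth, before loading any cells, I will stain siblings for NKX2.1 and NKX2.2, scoring PAX6 separately because it need not move reciprocally. FOXA2 and GSX2 will help distinguish hypothalamus-like tissue from ganglionic eminence.

Evidence comparing the compartments is thin, and establishes neither equal potency nor complete loss of ventral cells. Our own stains must supply the size of the effect.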